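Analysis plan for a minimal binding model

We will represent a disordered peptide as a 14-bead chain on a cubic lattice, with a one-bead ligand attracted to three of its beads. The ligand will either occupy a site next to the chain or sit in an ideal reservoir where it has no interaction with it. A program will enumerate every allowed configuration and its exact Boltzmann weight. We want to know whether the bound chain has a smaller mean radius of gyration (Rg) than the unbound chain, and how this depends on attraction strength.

The unbound configurations will serve as the reference. That choice causes trouble in sampled trajectories of a disordered androgen receptor fragment, where unbound frames are more expanded than a separate ligand-free simulation and give an appearance of compaction. The possible explanations are binding timescales that leave extended chains among the unbound frames, and slow sampling that offsets one run from another.

Both require a finite trajectory, and this study counts every configuration exactly. With the ligand in the reservoir, each chain conformation has its ligand-free weight multiplied by the same constant. That constant cancels on normalization, so the unbound distribution is exactly that of the chain alone. A separate ligand-free calculation would repeat the same sum.

The analysis will proceed as follows.

1. Generate all self-avoiding conformations of the chain. For each, record its internal energy E and calculate Rg as the root mean square distance of the 14 beads from their center.
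2. Give each unbound conformation the weight u = exp(−E/kT). Calculate the unbound mean as Σ(u × Rg)/Σu.
3. For each conformation, list every empty site adjacent to the chain. Place the ligand at each site in turn, and count the number n of attractive beads that it touches.
4. Give each of these bound configurations the weight b = exp[−(E − nε)/kT], where ε is the attraction per contact. Calculate the bound mean as Σ(b × Rg)/Σb, using only the chain beads for Rg.
5. Subtract the unbound mean from the bound mean. The sums are exact, so the difference carries no sampling error.
6. Repeat the bound calculation for ε from 0 to 4 kT in steps of 0.5 kT, keeping the same unbound reference.

We will plot bound minus unbound Rg against ε and report negative values as compaction on binding in this model.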